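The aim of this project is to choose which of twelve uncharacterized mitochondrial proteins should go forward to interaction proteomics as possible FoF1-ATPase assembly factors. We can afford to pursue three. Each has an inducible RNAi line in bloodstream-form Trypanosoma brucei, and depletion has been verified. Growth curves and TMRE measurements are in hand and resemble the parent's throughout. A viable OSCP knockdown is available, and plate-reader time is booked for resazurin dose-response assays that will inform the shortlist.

**Primary measure.** Selection will rest on sensitization to carboxyatractyloside, an inhibitor of the carrier that imports ATP for the enzyme. Normal growth and TMRE will exclude no candidate, since spare capacity can conceal the loss of most complexes. Oligomycin is the obvious alternative, but strong depletion moves its EC50 only around twofold, against an order of magnitude or more for carboxyatractyloside. Relying on it could discard real assembly factors before proteomics begins.

**Pilot.** These expectations rest on little evidence, all from structural subunits. We will therefore test both inhibitors on OSCP and parental cells, with and without inducer, and judge them by shift relative to scatter, regardless of potency. We will first establish that millimolar carboxyatractyloside is soluble and affordable.

**Data collection.** Induction will last four days unless immunoblots and growth curves indicate otherwise. Any line that stops growing will be examined early by direct assays. Paired induced and uninduced cultures will share a plate, each with drug-free controls. Ten doses at threefold spacing will descend from the maximum chosen in the pilot, in three independent experiments.

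**Calculation.** We will fit each normalized curve and compute log10[EC50(uninduced)/EC50(induced)]. Where uninduced cells do not reach half inhibition, the highest dose will replace their EC50 and the value will be marked as a lower bound. A hit must have a mean log ratio more than three parental standard deviations above the parental mean.

**Confirmation.** Faults in the carrier or in ATP supply could also produce hits. Each hit will therefore receive a carrier immunoblot, blue native immunoblots for monomers, dimers and free F1, and a safranin O assay of ATP-driven polarization after permeabilization.

**Decision.** Up to three candidates with reproducible loss of assembled complex and impaired polarization will advance. We will rank them on those direct measurements, because shift size does not measure complex loss. Candidates without a shift will be recorded as unresolved.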